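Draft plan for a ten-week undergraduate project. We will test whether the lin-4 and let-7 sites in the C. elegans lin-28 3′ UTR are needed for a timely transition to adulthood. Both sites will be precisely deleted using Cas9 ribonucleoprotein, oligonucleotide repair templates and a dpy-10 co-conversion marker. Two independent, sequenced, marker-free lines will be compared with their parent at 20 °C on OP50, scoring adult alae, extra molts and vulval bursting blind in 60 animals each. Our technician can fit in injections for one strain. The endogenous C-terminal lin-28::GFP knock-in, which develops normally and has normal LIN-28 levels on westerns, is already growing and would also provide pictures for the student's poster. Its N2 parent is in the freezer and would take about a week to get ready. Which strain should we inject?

The knock-in is attractive because it is ready, and GFP persisting in older larvae would show derepression directly. The editing gives no reason to avoid it, since a C-terminal tag should leave both microRNA sites intact and dpy-10 co-conversion works in either background. Comparing edited lines with their own parent also takes care of background mutations.

What gives me pause is what "develops normally" actually establishes. It shows that the fusion supplies enough activity early in development, in animals that then switch it off on schedule. Your experiment asks whether LIN-28 made late, after those sites are gone, is active and persistent enough to delay adulthood. A modestly weakened fusion could pass the first test and fall short in the second. The normal westerns argue against gross instability, but they measure abundance under normal repression and say nothing about activity per molecule.

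I have no evidence that this tag does weaken the protein. If it did, though, you could see normal alae and no extra molts, and wrongly conclude that the sites are dispensable. A tag that stabilized the protein late could instead exaggerate their importance. Neither two independent lines nor the tagged parent would expose the problem, because both lines would share the tag and the parent would look normal either way. With injections for only one strain, you would have no untagged deletion to settle it.

Against that, N2 costs about a week and the fluorescence pictures. Assuming three to four weeks to obtain sequenced, marker-free homozygotes and two for scoring, you would finish in six or seven of your ten weeks, and the thaw can overlap with ordering guides and templates. None of your three endpoints needs GFP, and images of alae and any burst vulvae would serve the poster.

Thaw N2 now and inject that. I am fairly confident it is the better choice, even though the tagged strain might have given the same answer.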